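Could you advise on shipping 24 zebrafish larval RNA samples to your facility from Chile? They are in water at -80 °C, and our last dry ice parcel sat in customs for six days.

I'd dry the RNA in stabilization tubes, such as GenTegra RNA, and ship it at room temperature, so another week in customs won't matter. Please confirm with the receiving staff beforehand that dried samples are accepted and how much RNA the library prep needs.

Thaw the samples on ice, record the concentration and an integrity trace, and keep half of each at -80 °C as a backup. For standard mRNA sequencing, 500 ng to 1 µg per sample is usually ample. Add about 20 to 50 µL to each tube, dry completely in a vacuum concentrator without heat or by the manufacturer's air-drying method, and seal the capped tubes in a foil bag with desiccant. Note the starting volumes for reconstitution. If you have time, leave a dried spare on the bench for two weeks and check its trace first.

If those tubes are hard to get, add 0.1 volume of 3 M sodium acetate at pH 5.2 and 2.5 to 3 volumes of ethanol, and send the precipitates in screw-cap tubes with cold packs. RNA tolerates delays well this way, but small amounts need glycogen as a carrier, and the courier must approve the ethanol as a flammable liquid.

If the RNA has to stay in water, use a specialist such as World Courier, with written confirmation that they replenish dry ice during customs holds. This is the costliest option. With an ordinary courier, allow roughly 2 to 3 kg per day in a thick foam box, or 20 to 30 kg for ten days, labeled UN1845.

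Paperwork is a common cause of holds, so have the courier's broker check the invoice and any permit requirements in advance. Include a signed letter describing the contents as purified, noninfectious Danio rerio RNA for research only, with a nominal value. Ship on a Monday, avoid holidays in both countries, and email the sample sheet, traces and tracking number that day.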